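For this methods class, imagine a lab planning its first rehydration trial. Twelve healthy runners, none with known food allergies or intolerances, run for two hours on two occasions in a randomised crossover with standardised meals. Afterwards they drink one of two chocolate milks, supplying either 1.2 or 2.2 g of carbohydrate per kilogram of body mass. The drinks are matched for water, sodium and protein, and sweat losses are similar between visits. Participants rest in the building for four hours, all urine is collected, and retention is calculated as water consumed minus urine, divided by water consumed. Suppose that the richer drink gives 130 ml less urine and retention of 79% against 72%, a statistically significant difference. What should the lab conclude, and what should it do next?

Start with what the 79% is made of. The lab measures water swallowed and urine passed, and calls the difference retained. To rehydrate a runner, that water must also leave the stomach, be absorbed by the intestine and stay in the body. Water still in the gut, or lost in stool, earns exactly the same credit.

Could that account for 130 ml? A seven-point difference implies an intake of roughly 1.9 litres, so only a small share needs to go astray. For a 70 kg runner, the richer drink adds 70 g of carbohydrate, for a total above 150 g, alongside milk protein. Energy-dense drinks empty more slowly, and any sugar that escapes absorption holds water in the bowel. Having no known intolerance does not guarantee complete absorption of such a load after a long run. Four hours may clear most of the stomach, but your runners could also have passed loose stools during that time without any entry in the calculation.

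Other explanations fare worse. Sodium, protein and water are matched, sweat losses are similar, and the randomised crossover with standard meals deals reasonably with order and diet. A real benefit remains plausible, because insulin promotes renal sodium retention and glycogen is stored with water. The trouble is that better rehydration and poorer absorption both predict less urine.

Weighing the runners would reveal unrecorded losses, but would still count water in the bowel as a success. A blood measurement helps more, since poorer absorption should leave plasma volume recovering no better, or worse, despite the smaller urine output. It would not capture water stored in muscle, so a null result would leave that possibility open.

The lab can confidently conclude that the richer drink reduced four-hour urine output, but it has not shown better rehydration. Before recommending the drink, it should repeat the crossover with stool collected and its water included in the balance, and with plasma volume followed by haemoglobin and haematocrit in a fixed posture. If the advantage survives the stool correction and appears in the circulation, the rehydration claim becomes credible.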